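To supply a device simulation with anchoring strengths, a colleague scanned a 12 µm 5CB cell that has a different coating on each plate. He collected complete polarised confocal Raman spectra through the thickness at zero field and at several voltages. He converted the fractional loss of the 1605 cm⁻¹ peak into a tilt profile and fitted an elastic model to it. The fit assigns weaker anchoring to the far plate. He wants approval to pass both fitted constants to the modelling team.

The constants should wait, because the tilt profile may contain a large optical contribution. As 5CB turns, its refractive index changes and the confocal volume shifts and deforms. The resulting signal change varies with both depth and voltage, and an elastic fit can absorb it as unequal anchoring while still looking convincing.

The most important repair is to return to each spectrum and divide the 1605 cm⁻¹ area, S, by the 625 cm⁻¹ area, N. The latter is insensitive to polarisation and comes from the same volume. He should confirm that it stays constant when the polarisation is rotated on a uniformly aligned, untwisted cell. He can then calculate R = (S_off/N_off)/(S_on/N_on) for every depth and voltage, carry the noise in N through, and rebuild the tilt profile from these values.

The new fit must also allow for the depth resolution, which normalisation does not improve. A thin anchored layer may be invisible. If the corrected data look alike at both plates, he should report that this measurement does not distinguish their anchoring strengths.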